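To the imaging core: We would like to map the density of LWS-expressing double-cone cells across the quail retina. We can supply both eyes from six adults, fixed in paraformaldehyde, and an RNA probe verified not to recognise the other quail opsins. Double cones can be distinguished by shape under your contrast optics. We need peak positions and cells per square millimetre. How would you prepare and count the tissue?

Most people would worry first about the probe picking up related opsins, but your validation disposes of that.

Our concern is that probing a wholemount sends its outermost cells through permeabilisation and repeated hot washes before anyone counts them. Such steps can remove weakly attached material, which then seems never to have been there. Cell biologists meet this when the gene regulator YAP1 washes off chromatin during fractionation, while the firmly bound histones used as controls look perfectly normal.

In your tissue the vulnerable items are the cones, and crisp labelling of the survivors would be equally false comfort. In fish, hybridized wholemounts can give low densities and misplaced peaks, probably through photoreceptor loss. For quail this is only a suspicion, so we suggest a design that tests it.

Mark the orientation of both eyes. We will hybridize one and use intact patches from every region to establish how many members of each double cone express LWS. The other will stay unhybridized and be mounted photoreceptor side up, for counting pairs at about 200 systematic random sites. If expression is uniform, pair density multiplied by positive members per pair gives your answer. Labelled densities below that figure would suggest loss or failed labelling, although shrinkage can conceal either. Your reported densities and peaks should come from the unhybridized eye.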